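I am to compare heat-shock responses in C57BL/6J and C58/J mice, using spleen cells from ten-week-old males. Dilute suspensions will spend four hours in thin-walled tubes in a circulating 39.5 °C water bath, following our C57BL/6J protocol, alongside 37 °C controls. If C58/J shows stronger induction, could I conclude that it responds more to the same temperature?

I would be reusing a setting across groups, and such transfers can impose the first group's behaviour on my expectations of the second. Microscopists similarly overestimate bleaching when they apply other dyes' steep dependence on laser power to the stain DAPI.

With whole mice I would worry. C58/J exceeds 40 °C in the 38.5 °C chamber that holds C57BL/6J at 39.5 °C, and needs about five degrees less. Stronger induction might simply mean hotter animals.

But that requires a body able to stay warmer than its surroundings. Dilute cells make negligible heat, and circulating water carries it away, so both suspensions will sit at bath temperature. I'll use the one bath setting, with several donors per strain. A reproducible difference would mean that these cell preparations respond differently to the same temperature.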